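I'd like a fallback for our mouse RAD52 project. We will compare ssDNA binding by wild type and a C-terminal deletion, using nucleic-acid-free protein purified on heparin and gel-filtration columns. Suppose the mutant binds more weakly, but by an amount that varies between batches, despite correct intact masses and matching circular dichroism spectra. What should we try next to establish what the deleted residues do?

Copurifying DNA would be the first suspect, but your material will be free of it.

That leaves batches of a multimer that agree chemically and disagree functionally. Such behavior can arise when the same subunits settle into different architectures, in ratios that tests of mass and folding never see.

Human RAD52 can form both open rings and closed rings that bind about tenfold more weakly, and C-terminal deletions can increase the closed share. The evidence is mixed between labs, and extending it to mouse is conjecture. Still, a variable excess of closed rings could masquerade as a lost binding site.

Test your most divergent batches, alongside wild type, by high-resolution cation exchange, starting with 0.2–0.6 M NaCl at pH 7.0. Identify each peak from electron microscopy class averages. If the idea is right, weaker batches should contain more closed rings. Then remeasure binding on matching pools, open if available, and consider a direct role only for whatever defect survives.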